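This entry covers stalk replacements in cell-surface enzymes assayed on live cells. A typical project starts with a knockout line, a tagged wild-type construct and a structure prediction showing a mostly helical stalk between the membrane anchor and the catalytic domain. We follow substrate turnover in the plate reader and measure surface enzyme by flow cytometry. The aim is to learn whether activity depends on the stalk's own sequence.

1. Count the helical residues. Each spans about 1.5 Å, against 3.5 Å in an extended chain, so a flexible linker of matching count does not preserve length and may be too long.
2. Order three glycine-serine linkers together: minimal, native-count and 50–60% of native. Favor the intermediate, because it can retain activity that both extremes lose.
3. Compare that choice with (1.5 × helical residues ÷ 3.5) + nonhelical residues. This unvalidated estimate matches only maximum reach. Evidence for any preferred length is slim, so test the whole series.
4. Assay washed cells beside wild type and divide rates by surface enzyme, since delivery can differ between constructs.
5. Stain weak constructs for endoplasmic reticulum and Golgi markers. Retention suggests a folding or trafficking fault that another length might fix.
6. Judge by the best linker. One full rescue makes the sequence dispensable for activity under these conditions, whereas one failure says little. If all fail, try lengths near the best.
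7. Test stability and assembly separately, because activity guarantees neither.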